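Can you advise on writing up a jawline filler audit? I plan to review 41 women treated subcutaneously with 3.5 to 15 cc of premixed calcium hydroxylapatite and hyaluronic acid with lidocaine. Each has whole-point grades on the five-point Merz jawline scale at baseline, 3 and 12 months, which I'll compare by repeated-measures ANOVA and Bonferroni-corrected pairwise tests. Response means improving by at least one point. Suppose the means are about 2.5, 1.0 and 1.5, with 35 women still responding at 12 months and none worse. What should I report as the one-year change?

The Merz grades are ordinal and take only five values, so the ANOVA residuals cannot be strictly normal, and scores may bunch near the bottom at 3 months. That could matter for a borderline result, but yours would be nowhere near the border. With 41 women measured repeatedly, the test tolerates this coarseness well. Moreover, 35 improved, six unchanged and none worse gives a two-sided sign test p of roughly 6 × 10⁻¹¹ without assuming normality or equal spacing between grades. Bonferroni correction leaves that verdict untouched.

Report a mean improvement of about 1.0 point at one year, from 2.5 to 1.5, with the 95% confidence interval calculated from the paired differences and your adjusted p value. Alongside it, state that 35 of 41 women (85%, 95% confidence interval roughly 72 to 93%) remained at least one grade better and none was worse than baseline. The improvement was about 1.5 points at 3 months, so roughly two-thirds of that early gain was retained at 12 months.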